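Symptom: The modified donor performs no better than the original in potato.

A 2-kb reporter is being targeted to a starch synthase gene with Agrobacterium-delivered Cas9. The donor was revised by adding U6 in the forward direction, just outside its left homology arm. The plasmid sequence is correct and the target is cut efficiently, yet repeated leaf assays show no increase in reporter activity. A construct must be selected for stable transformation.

Each activity measurement reflects a promoter in one position and one orientation. An unchanged signal with U6 on the left therefore leaves room for a severalfold improvement with U6 on the right.

Remedy: Record the result as "no gain with left-end, forward U6." Move U6 to the outer side of the right arm and reverse it, keeping it within the guide sites that release the donor. Test this construct beside both existing donors with the same Cas9, guides and intron-containing, in-frame reporter. Read activity two days after infiltration and express it as a ratio to the promoterless original. Select the highest after at least three independent experiments. If further assays are impossible, use the reversed right-end construct.

Avoid: Do not switch promoter class merely because polymerase III might terminate within the donor. Partial transcription may be enough to separate the strands. Reverting to the original risks recovering no knock-in plants.

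Limits: The favored end could differ at your gene. A role for transcription remains unconfirmed, and checking it requires a matched donor with an inactive promoter.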